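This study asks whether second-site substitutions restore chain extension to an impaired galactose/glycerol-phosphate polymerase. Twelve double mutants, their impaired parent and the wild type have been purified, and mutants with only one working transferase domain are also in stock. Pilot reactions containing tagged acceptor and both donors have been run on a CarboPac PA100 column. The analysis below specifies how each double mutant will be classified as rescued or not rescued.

The primary endpoint will be extension seen on a 25% polyacrylamide gel. Partial rescue is likely to yield short chains, which the pilot traces cannot exclude. Retention lost through galactose can cancel retention gained through glycerol-phosphate across at least five repeats, despite the accumulating charge.

We will first build short standards by alternating the single-domain mutants, filtering out enzyme between transfers. Screening will begin once these standards separate from acceptor on the gel.

Reactions will contain 40 nM enzyme, 150 µM acceptor and 5 mM of each donor, with duration set by a wild-type time course. Controls will comprise parent, wild type, single donors, and omissions of enzyme and of acceptor. Quenched material will be diluted twofold with 2 M sucrose and run beside unreacted acceptor. Fluorescence imaging will precede Alcian blue and silver staining.

Rescue requires an acceptor-dependent ladder or smear that differs from acceptor and single-transfer controls and shows more extension than the parent. Borderline mutants will undergo HPLC with only the next required donor. An earlier peak for galactose, or a later one for glycerol-phosphate, will be reported solely as a single transfer.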